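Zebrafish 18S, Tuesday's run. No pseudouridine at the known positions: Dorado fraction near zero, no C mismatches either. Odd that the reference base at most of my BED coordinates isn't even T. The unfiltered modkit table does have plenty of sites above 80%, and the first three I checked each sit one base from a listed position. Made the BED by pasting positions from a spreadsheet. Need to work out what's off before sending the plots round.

This is almost certainly an off-by-one error in my BED. The spreadsheet positions are presumably 1-based, while BED starts are 0-based, so pasting them in as starts selects the base just after each real site. That would explain the non-T reference bases, the near-zero fractions and the strong calls next door.

1. I'll check the direction first. For the three sites I looked at, the start column in the modkit table should be one less than the spreadsheet position, and the end column should equal it.
2. If so, I'll rebuild the BED with start equal to position minus one and end equal to position. It needs tabs, the exact contig name from my FASTA, and no Windows line endings. The strand should be plus if I aligned to the 18S sequence itself.
3. Then I'll run bedtools getfasta with -s on the whole list, against the FASTA used for alignment. Every entry should return T. This is the quickest overall test, since three sites won't reveal a shift further along.
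4. If the offset runs the other way or changes along the molecule, the spreadsheet probably uses a different 18S reference, or even human numbering. In that case I'll align its source sequence to mine and transfer the positions through the alignment. I won't just snap each to the nearest strong call, which would make the agreement circular.
5. Once the bases are right, I'll redo the intersection with the unfiltered modkit table and regenerate the plots. There's no need to basecall or sequence again. Most known sites should be high, though some may be partially modified or poorly called.

C mismatches may stay weak even at the right positions, because RNA004 basecallers often read pseudouridine as T. That varies with sequence and basecaller, so I'll check both measures at the corrected sites, but won't reject a strong Dorado call for low mismatch. Any strong calls left off the list stay provisional, since nearby rRNA modifications can fool the model.

Before sending the plots, I'll label the axes as 1-based, name the reference, and script the BED conversion with the T check built in.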